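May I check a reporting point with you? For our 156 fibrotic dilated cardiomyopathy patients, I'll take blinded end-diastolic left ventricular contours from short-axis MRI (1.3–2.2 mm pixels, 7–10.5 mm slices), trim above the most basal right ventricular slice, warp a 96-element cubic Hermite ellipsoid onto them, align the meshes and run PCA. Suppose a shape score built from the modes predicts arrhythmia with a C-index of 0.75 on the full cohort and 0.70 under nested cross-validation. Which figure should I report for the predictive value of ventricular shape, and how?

If your score later failed in new patients despite nested validation, I would first look for a step performed outside the folds. Choosing modes or cut-offs using everyone's outcomes could inflate performance substantially, but proper nesting prevents that. Aligning meshes and running PCA on the whole cohort uses no outcomes, so any optimism from that should be small, and refitting within training folds removes it.

Cross-validation also cannot reveal artefacts shared across the cohort. Thick slices and trimming at the right ventricular base make the basal geometry imprecise. To create false prediction, though, those errors would have to track arrhythmia, for example through scanner or referral differences. With blinded contours and a common pipeline, they are more likely to add noise to these broad shape modes.

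Report 0.70 as the internally validated C-index, with a confidence interval, the number of events, the follow-up and a description of which steps were nested. Give 0.75 only as the apparent, optimistic fit. This supports moderate discrimination, pending external validation. If you also want to claim that shape adds to ejection fraction, volume and fibrosis burden, compare models with and without it in the same folds.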